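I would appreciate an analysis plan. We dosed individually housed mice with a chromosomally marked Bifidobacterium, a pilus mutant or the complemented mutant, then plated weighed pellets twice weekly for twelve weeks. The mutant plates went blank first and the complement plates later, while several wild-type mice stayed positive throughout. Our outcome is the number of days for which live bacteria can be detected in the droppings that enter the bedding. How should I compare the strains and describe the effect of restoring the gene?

The usual approach is to time how long fecal cultures stay positive, and its flaw appears when that time is read as the end of colonization. Animals with negative pellets can still carry a strain, so claims about final carriage need cultures of separate gut segments. Your outcome, however, is detectable release in droppings. Fecal plating measures that directly, so use the usual analysis without adding necropsies.

1. Convert every count to CFU/g by multiplying colonies by the dilution factor and suspension volume, then dividing by the product of plated volume and pellet mass.
2. Put one colony into that calculation to get each sample's detection limit. Check that limits are similar across groups, because small pellets can make shedding appear to end early.
3. Apply one definition of cessation to all mice. Use your protocol's rule if it has one. Otherwise, a reasonable choice is the first negative collection after the last positive, provided at least three negative collections end the series.
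4. Record that day for each mouse, noting that its precision is limited by your sampling interval. Treat mice that do not meet the rule as censored at their last positive collection.
5. Draw Kaplan–Meier curves and report the median duration wherever it is reached. Plot individual counts too, so that intermittent shedding is visible.
6. Compare the curves with log-rank tests, adjusting for the pairwise comparisons. Individual housing lets you treat each mouse as an independent unit.
7. Describe rescue by how far the complement moves from the mutant toward the wild type, with confidence intervals where possible. An intermediate duration suggests partial rescue, and a nonsignificant difference from the wild type does not prove full rescue.

Word the conclusion as the duration of detectable fecal shedding at your stated limit. That is exactly the quantity you set out to measure.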